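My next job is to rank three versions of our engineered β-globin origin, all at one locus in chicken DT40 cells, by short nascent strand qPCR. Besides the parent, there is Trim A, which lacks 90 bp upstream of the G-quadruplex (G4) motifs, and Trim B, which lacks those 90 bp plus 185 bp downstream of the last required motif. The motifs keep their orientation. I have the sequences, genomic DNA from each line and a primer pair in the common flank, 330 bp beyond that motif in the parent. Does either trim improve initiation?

Running the common pair on everything is tempting, but I need to see where it lands. A shortened β-globin origin in DT40 reads about twice as high roughly 150 bp past its last required G4 as it does a little under 200 bp further out. A trim could win just by bringing my amplicon closer.

First I'll work out the distances from the edited sequences, counting 3′ along the G-rich strand from the last required motif to the same landmark in the amplicon. The parent is at 330 bp. Trim A is also at 330 bp, because upstream DNA doesn't enter the count. Trim B is at 330 − 185 = 145 bp, right where I should expect a flattering number.

Next comes the step that matters most. Trim B gets a new pair about 185 bp further into the flank, which puts it back near 330 bp. Its total deletion is 275 bp, but moving that far would overshoot, since only the intervening DNA counts. The parent and Trim A can keep the common pair.

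Then I'll calibrate every pair on genomic DNA from the line it will measure. Otherwise a difference in efficiency could pass for an effect of position.

I'll also run both calibrated pairs on a single Trim B nascent strand preparation. A gap beyond replicate scatter will tell me that amplicon choice affects this comparison. I won't substitute a division by two for the new measurement, because that figure isn't a correction factor.

Matching assumes that initiation stays put relative to the motifs. A G4 switched to the other strand could move it and make a single amplicon misleading, but neither trim involves such a switch.

I expect matching to remove most of any apparent advantage for Trim B. The ranking I hand in will use the three readings taken near 330 bp.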